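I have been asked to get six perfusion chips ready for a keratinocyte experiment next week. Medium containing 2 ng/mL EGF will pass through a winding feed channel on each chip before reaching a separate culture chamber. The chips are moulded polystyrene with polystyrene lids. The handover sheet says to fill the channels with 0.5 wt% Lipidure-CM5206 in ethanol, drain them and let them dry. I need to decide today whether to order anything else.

Will ethanol do as the solvent? I would doubt it on PDMS, where an ethanol-applied coat can leave the walls binding about as much protein as bare ones. There I would use 1:9 ethanol/chloroform by volume, which probably anchors the polymer by swelling the rubber. But these chips are polystyrene throughout, and coating that plastic from ethanol is routine. Chloroform would only attack the channels. I have nothing extra to order, so I will follow the sheet, dry the chips fully and rinse them with buffer before the EGF goes in.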